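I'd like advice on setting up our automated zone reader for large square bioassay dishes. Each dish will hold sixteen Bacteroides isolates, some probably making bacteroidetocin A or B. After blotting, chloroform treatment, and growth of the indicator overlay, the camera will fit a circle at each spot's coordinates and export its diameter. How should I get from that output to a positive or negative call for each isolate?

Review the full images before accepting any calls. These producers often leave streaks, sometimes far from their blotted spots, so circle fitting can miss them or credit a neighbor. A larger dish does not guarantee separation.

Wherever clearing is irregular, withhold calls and rerun each possible source alone on two plates, with an identically treated producer-free plate. If that control shows gaps, repair the technique. If nothing clears, leave the patch unconfirmed. Let the reader score compact zones normally. Where stray clearing returns only with a candidate, enter a positive manually and plate that isolate separately from then on.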